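Dear student,

A heart attack patient who dies in the emergency department may be billed as an outpatient in one country and an inpatient in another. Inpatient records then flatter the first country, which omits some of its worst outcomes. Excluding same-day stays everywhere helps align them. Averages compare badly whenever groups shed different amounts of something atypical.

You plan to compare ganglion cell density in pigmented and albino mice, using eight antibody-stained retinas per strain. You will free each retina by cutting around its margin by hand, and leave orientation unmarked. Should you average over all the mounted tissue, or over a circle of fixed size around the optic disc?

Your scissors act as the billing rule, and the retinal margin, where ganglion cells are sparse, is the omitted group. Whichever strain loses more margin should look denser, which could create or erase a difference. The evidence comes from rats, so treat unequal loss in your mice as a suspicion.

Take the circle, because trimming the periphery inflates whole-mount density and also reduces total counts. Use the largest disc-centred radius preserved in all sixteen mounts, leave relief cuts out of the area, and calculate one value per mouse. Compare mount areas between strains, inspect their margins, and report both density measures. If unequal coverage is producing a difference, that difference should shrink inside the circle.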